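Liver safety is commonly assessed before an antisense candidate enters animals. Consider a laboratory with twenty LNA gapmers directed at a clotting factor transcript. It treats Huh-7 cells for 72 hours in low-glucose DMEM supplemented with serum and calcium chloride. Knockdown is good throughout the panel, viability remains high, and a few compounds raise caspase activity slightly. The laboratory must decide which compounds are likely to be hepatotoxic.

These results cannot yet clear any compound. Even low-glucose DMEM supplies about 5.5 mM glucose, which lets hepatoma cells live on glycolysis despite mitochondrial damage. Because such damage appears to contribute to gapmer toxicity, a harmful oligo may enter efficiently and produce only a faint response. Substituting galactose makes respiration essential and can bring out much clearer death and caspase activation.

Repeat the screen in glucose-free DMEM containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂, alongside matched glucose cultures. Titrate to about 2–3 µM, including known hepatotoxic and tolerated oligos. Choose the exposure, between two and five days, that best distinguishes those controls. Express each background-corrected signal relative to untreated cells in the same sugar and calcium.

Provided that untreated galactose cultures remain healthy and the controls separate, flag any concentration-dependent toxicity in galactose, whatever happens in glucose. Support for this approach with gapmers is limited, and its predictive accuracy is unknown. Each laboratory should calibrate it with compounds whose effects in animals are established.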